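Dear colleague,

When two methods give the same RNA count, it is easy to decide that the count is the natural one. But fluorescent beacons that bind a transcript in living cells can raise its abundance, probably by stabilizing it. A second method then faithfully counts the same enlarged pool. Only cells spared the beacon expose the change. Anything we add in order to see a living process may move it, which brings me to your project.

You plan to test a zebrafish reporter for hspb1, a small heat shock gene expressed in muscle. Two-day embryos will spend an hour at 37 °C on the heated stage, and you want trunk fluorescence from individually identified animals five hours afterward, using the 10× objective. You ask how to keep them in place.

Whatever holds them will accompany the whole response, just as the beacon accompanies its transcript. Most of us would reach for tricaine, which stops muscle from working. Your error would probably run opposite to the beacon's, making a responsive promoter seem inert, and a GFP blot of those embryos would only agree.

My reason is the related hspb11 reporter. Mild heat appears to drive it through muscle activity, and tricaine during heating alone wipes out its induction. Whether yours behaves that way is only a suspicion, so test it.

Put each embryo in a small well where it can still wriggle. Set up four groups of 20–30: heated and unheated, each with and without 640 μM tricaine for that hour. Compare the two heated-to-unheated ratios, of which the anesthetized one should be lower if I am right. Unless they match, always let your embryos move during induction, and put them under only for the final picture.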